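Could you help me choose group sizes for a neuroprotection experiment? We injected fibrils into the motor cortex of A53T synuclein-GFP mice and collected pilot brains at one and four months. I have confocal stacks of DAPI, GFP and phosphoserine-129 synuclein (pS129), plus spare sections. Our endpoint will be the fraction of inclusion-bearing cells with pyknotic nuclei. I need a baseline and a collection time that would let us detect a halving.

Most people would take the baseline from GFP/pS129 double-positive cells. However, a few inclusions lack pS129 and often accompany pyknotic nuclei, so that baseline omits deaths your treatment might prevent. How many is uncertain, so rescore the pilot first.

1. Hide pS129 while choosing fields and marking intense, compact or flame-shaped GFP. Set thresholds on unseeded transgenic tissue.
2. Match inclusions to nuclei in three dimensions, then score pyknosis and pS129 independently.
3. For each mouse, divide pyknotic inclusion-bearing cells by all inclusion-bearing cells.
4. On spare sections, check pS129-negative calls with anti-GFP, ubiquitin and TUNEL. Stain others for NeuN, GFAP and Iba1, and split the fraction by cell type.

Choose a time when neuronal inclusions are still plentiful. By four months, most hosts may be astrocytes, which can survive for months while affected neurons last roughly a week. A pooled endpoint could then conceal neuronal protection.

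Base your power calculation on the rescored fractions and their variation between mice, with the cell-type breakdown specified in advance.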